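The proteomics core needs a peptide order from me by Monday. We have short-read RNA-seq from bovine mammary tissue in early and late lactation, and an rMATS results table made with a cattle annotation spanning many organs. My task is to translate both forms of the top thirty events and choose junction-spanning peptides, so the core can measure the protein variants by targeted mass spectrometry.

I could end up buying peptides for transcripts the udder never makes. rMATS builds events from annotated isoforms, so unexpressed ones can add many hits, some real and some structurally absent. Ranking by P won't reliably separate them.

Before translating, I'll check each form against mammary long reads or, failing that, demand split reads over every defining junction, pooling both stages. Summed inclusion counts won't do. Events with both paths supported stay, even if a mammary-only annotation misses them. That screen is unproven, so I'll confirm the finalists by RT-PCR before ordering.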